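Read hastily, a CD45 signal in a cancer patient's blood means a white cell, to be excluded from the tumour cell count. Yet some circulating tumour cells carry this protein too, probably acquired from white-cell vesicles, and the count comes out low.

The reverse mistake keeps unwanted cells. A surface profile that selects glial progenitors in spinal cord selects mostly neurons in embryonic rat dorsal forebrain, and stricter sorting doesn't help, because the neurons really have that profile. In both cases, the marker is detected correctly but has lost its old meaning.

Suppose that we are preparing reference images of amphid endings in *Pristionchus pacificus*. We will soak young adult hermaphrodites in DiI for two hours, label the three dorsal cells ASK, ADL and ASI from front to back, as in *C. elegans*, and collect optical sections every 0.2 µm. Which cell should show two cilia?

Here DiI is the marker, and the new species is the unfamiliar territory in which other cells may carry it. The borrowed map predicts the middle cell, since *C. elegans* ADL has two cilia. The comparisons can only cast doubt on this, and the answer comes from anatomy. In *P. pacificus*, the putative ADF takes up dye while ASI does not. Copied labels would misname all three cells and suggest that ASK had gained a cilium.

Expect the anterior cell to show two cilia on a bulbous base, about 14 µm from the nose tip, and the others one each. Establish the posterior cell as ADL by its axon, which bypasses the amphid commissure, and confirm with DiO, which fills only that member of the trio. Then label the images ADF, ASK, ADL, marking the homologies as provisional, especially that of ADF.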